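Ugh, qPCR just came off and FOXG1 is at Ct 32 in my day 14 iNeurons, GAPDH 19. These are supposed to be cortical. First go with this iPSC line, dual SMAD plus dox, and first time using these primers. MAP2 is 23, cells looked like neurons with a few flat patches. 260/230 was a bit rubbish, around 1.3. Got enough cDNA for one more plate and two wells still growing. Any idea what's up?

Most likely FOXG1 really is low. Assuming your dox is driving NGN2 and went in alongside the SMAD inhibitors, that's common: NGN2 makes neurons before the cells have had time to commit to forebrain. You're 13 cycles behind GAPDH, roughly 8,000-fold lower.

Untested primers are the other serious possibility, followed by this line patterning poorly. I wouldn't blame the 260/230, since GAPDH and MAP2 look fine. The flat patches are probably cells that escaped induction, and a few wouldn't dilute FOXG1 that much.

Hold the last plate until you've borrowed a FOXG1 positive control, such as forebrain organoid or fetal cortex cDNA, then run these in duplicate with GAPDH:

- Test FOXG1 on a dilution series of the control, looking for 90 to 110% efficiency and one melt peak. You can check today's melt curve now.
- Repeat your sample with water and, if you have RNA left, no-RT controls. FOXG1 has a single coding exon, so Ct 32 could just be genomic DNA.
- Use TBR1 and SLC17A7 for cortical-like character, and SLC17A6 for glutamatergic identity. POU3F2 and CUX1 can mislead, since unpatterned NGN2 neurons express them too.
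- Add PRPH, ISL1, PHOX2B, HOXA1 and HOXB4 for peripheral or posterior fates, as cDNA allows.

If the positive control also comes up late, replace the primers. If it amplifies well, believe your result, and let the other markers tell you what you've made.

Fix one remaining well and stain for FOXG1, MAP2 and SOX2. That shows whether any FOXG1 is in the neurons or just in progenitors in the flat patches. Harvest the other for RNA with DNase and an extra wash, soon, before the patches spread.

Next round, pattern for six days before dox with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, since blocking BMP, MEK and WNT favours anterior neural fate. Confirm PAX6 and FOXG1 before inducing, and run a proven line beside it if you can. Replate in standard Neurobasal with B27 without vitamin A. If you use Neurobasal Plus/B27 Plus, wait a week, since immediate exposure can push even patterned neurons posterior. If you just need excitatory neurons, these may already do. If cortical identity is essential and stays weak, fall back on directed differentiation through FOXG1 and PAX6 positive progenitors.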